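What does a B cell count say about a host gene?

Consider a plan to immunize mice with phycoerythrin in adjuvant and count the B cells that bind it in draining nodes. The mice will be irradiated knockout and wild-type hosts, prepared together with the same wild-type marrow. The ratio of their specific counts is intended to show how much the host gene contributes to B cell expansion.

Write the specific count approximately as N = R × E, where R is the number of precursors recruited and E is their net expansion. Comparing knockout (k) with wild-type (w) hosts gives

Nk/Nw = (Rk/Rw) × (Ek/Ew).

The count ratio equals the expansion ratio only if recruitment matches.

That assumption is unsafe in irradiated iNOS-deficient mice given wild-type marrow, whose nodes fail to trap lymphocytes during viral infection. Their day 4 specific CD8 counts lie far below those of control chimeras, whereas intact knockouts roughly double the wild-type figure. The defect is not established for your B cell response, so test the assumption.

Most node cells are not antigen-specific, which makes total cell number a check on trapping. Include unimmunized mice of each chimera type and, using fixed nodes, calculate

S = immunized total / unimmunized total.

S is a warning sign and cannot serve as a correction factor. Also obtain Nk/Nw from intact mice, since matching S values do not show that a chimera mirrors them.

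If Sk is clearly below Sw, leave the host's role unresolved. If they are comparable and both count ratios point the same way, accept the expansion reading.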